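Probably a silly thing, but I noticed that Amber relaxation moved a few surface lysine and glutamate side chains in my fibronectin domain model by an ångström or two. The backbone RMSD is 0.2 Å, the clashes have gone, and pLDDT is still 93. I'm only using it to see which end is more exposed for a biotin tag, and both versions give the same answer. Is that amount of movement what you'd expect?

Yes, that is just what you'd expect, and nothing is wrong. Relaxation is a short, restrained energy minimisation that removes clashes and tidies the geometry. Surface lysines and glutamates are long, flexible and have little packed around them, so their tips can easily shift by an ångström or two, and they move more than that in solution. A backbone RMSD of 0.2 Å means the fold is essentially unchanged. The pLDDT is carried over from the original prediction, so it would stay at 93 regardless.

Use the relaxed model and tag the end that both versions show as more exposed. A short glycine and serine linker of five to ten residues will help streptavidin reach the biotin. If the domain was cut from a longer protein, just check that your chosen end keeps its whole terminal strand and points away from any binding surface you need.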